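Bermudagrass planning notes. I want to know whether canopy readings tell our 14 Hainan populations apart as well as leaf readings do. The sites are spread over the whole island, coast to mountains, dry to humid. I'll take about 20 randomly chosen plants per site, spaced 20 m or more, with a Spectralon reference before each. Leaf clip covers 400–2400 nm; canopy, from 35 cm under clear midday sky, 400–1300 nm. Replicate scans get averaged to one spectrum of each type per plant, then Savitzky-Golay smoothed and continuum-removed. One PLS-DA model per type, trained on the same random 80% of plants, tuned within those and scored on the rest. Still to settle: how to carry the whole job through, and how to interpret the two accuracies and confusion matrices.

Your 280 or so plants give 224 for training and 56 for testing. Could proximity inflate the scores? Bermudagrass runners and small soil patches typically span metres or less, so 20 m spacing should leave few near-duplicates. Broader resemblance within a site is part of what you are classifying. A random split therefore suits identifying new plants at these sites, though it cannot show that the differences are genetic.

What each instrument sees matters more. Assuming a 25° fibre, the canopy footprint is roughly 15 cm across, which dense turf fills. Blades roughly 2–4 mm wide won't fill a clip aperture of about 10 mm, so lay them side by side. At roughly five to ten minutes per plant, a site takes most of a midday window, tying it to one day's conditions. Your frequent white references and continuum removal should cancel most illumination differences, but not exposed soil or recent rain. Choose fully covered patches and, if possible, revisit a few sites to check that the classification holds.

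The leaf model also gets 2,000 nm against the canopy's 900, including strong water and dry-matter bands. That is fair for comparing the two methods as you would use them, but attributing a gap to measurement scale requires an extra leaf model cut to 400–1300 nm before continuum removal.

I would go ahead. Stratify the split to 16 training and four test plants per site, choose the number of components by cross-validation within training, and repeat over shared splits. Expect both accuracies to be well above the 7% chance level. Near 80%, each has a 95% interval of roughly ten points either way, so compare errors plant by plant and treat a gap of a few points as unresolved, without claiming equivalence. One plant shifts a confusion-matrix row by 25 points, so interpret only recurring confusions, checking whether those sites share a climate or terrain.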